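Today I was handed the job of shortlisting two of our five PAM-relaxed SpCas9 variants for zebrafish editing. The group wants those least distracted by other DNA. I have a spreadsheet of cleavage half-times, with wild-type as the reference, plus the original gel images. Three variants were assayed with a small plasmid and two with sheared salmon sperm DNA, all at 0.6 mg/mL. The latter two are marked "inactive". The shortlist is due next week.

Both rejected variants met the harsher competitor. That much sheared genomic DNA can hold a working relaxed variant at baseline even though it would cut in an equal mass of plasmid. I could be discarding our best candidates.

Dividing by the wild-type half-time won't rescue the ranking. Its fast rate can look similar in the two backgrounds while its amplitude falls to roughly a fifth in the genomic DNA. I'll look for leftover substrate on those gels, then collect comparable data.

1. I'll estimate active enzyme from the endpoint of a one-to-one reaction with target, since half of a preparation may be inactive.
2. Most importantly, I'll test every enzyme against each competitor separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. Even the lowest plasmid dose may slow relaxed variants about tenfold.
3. I'll combine competitor with 10 nM target first, then add about 100 nM ribonucleoprotein, adjusted to match active concentrations.
4. I'll sample from the first seconds through two hours to catch early plateaus. A flat trace calls for less competitor before more time.
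5. I'll fit the cleaved fraction of total target to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), using one term if the second is unresolved. The amplitudes stay free, and blank curves get detection limits.
6. I'll rank on yield and rate together, within each competitor, at a dose where all six enzymes give product.
7. I'll confirm the order with another guide. A gel shift with catalytically dead versions would support trapping if competitor lowers target occupancy.

It isn't settled why sheared DNA inhibits so strongly, and both its sequence diversity and its many ends are candidates. The ranking may not carry over to embryo chromatin, so I'll call the shortlist provisional until we have checked editing with a small round of injections.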